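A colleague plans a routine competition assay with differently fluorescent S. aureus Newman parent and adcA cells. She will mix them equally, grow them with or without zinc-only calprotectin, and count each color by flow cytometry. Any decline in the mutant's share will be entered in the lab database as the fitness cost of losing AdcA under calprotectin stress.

That database entry requires wild-type protein. In Newman's standard optical density assay, the adcA mutant grows worse than its parent with zinc-only calprotectin, yet shows no detectable defect with the native form. Mixed cultures may behave differently, but she cannot assume the proteins are interchangeable, since they leave different metals available.

She should compete the strains across wild-type doses and divide each final mutant-to-parent ratio by the ratio without protein. I would approve the plan with that change, filing any zinc-only competition under the variant's own name.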